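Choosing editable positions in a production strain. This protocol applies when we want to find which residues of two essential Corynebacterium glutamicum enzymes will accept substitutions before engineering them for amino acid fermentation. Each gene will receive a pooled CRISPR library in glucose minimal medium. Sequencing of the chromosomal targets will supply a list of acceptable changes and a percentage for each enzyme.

Grow both libraries for about 15 additional generations before listing any change as acceptable. A list made at recovery can include edits that later vanish, more in one library than another. That behaviour is known from three essential E. coli genes in rich medium, so verify the schedule for our strain and medium.

1. Save and sequence cells at recovery, because they show which edits were initially present.
2. After overnight expansion, start three cultures per library. Dilute by OD600 0.5, transferring generously so that rare variants are not lost by accident.
3. Total log2(final OD/starting OD) over the passages, and sample at 0, 5, 10 and 15 generations.
4. Plot the fraction of edits below ten reads to look for a plateau. Extend growth if known lethal controls are still declining.
5. Calculate detected over designed edits at equal reads per variant, and record the decrease from recovery.

Absent variants may be viable but slow, and this practical cutoff has no demonstrated advantage in classifying viability. Pick engineering candidates from those remaining at the common endpoint.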